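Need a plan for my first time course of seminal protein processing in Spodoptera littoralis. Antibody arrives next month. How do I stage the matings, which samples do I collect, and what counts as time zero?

Use the natural end of copulation as time zero, and record the start too, since transfer and processing can begin while pairs are still coupled.

1. Sex the pupae and keep the sexes apart at about 25°C, on a reversed light cycle so matings fall in working hours.
2. Pair virgins aged two to three days in individual cups at lights-off. Check every five to ten minutes under dim red light, and set up twice as many pairs as you need.
3. Collect females at 0, 1, 3, 6 and 24 hours after separation, assigning times beforehand. Add pairs frozen about 20 and 40 minutes after coupling to catch early cleavage.
4. Dissect in cold saline with protease inhibitors, keeping the spermatophore, remaining bursa and spermatheca separate. Aim for three pools of three to five females per time, from different nights.
5. Include virgin male accessory glands and ejaculatory ducts as the starting material, and virgin female tracts as the negative control.
6. Freeze samples immediately and store at minus 80°C. Load equal fractions of an organ, since total protein changes as the spermatophore empties.

Use this month to practice dissections and bank samples. When the antibody arrives, test it on a dilution series of male glands first, and use a gradient gel with 0.2 micron membrane to retain small fragments.

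If you later want to know whether cleavage needs the female, try separating a few pairs five minutes into mating. S. exigua males go on to finish the spermatophore externally, and cleavage there points to a male protease, but you'd need to check that S. littoralis males do the same.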